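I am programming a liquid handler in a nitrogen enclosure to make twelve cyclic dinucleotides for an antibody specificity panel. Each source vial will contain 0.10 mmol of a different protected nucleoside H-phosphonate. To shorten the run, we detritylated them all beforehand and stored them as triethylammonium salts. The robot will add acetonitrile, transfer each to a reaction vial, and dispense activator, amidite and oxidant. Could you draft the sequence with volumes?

Add a dichloroacetic acid and pyridine treatment ahead of the run, and remove the activator dispense. Triethylammonium H-phosphonates can dissolve very poorly in acetonitrile, so the robot could transfer mostly solvent or clog on a slurry. Those positions would look like unreactive analogues, and extra pyridinium trifluoroacetate or ethylthiotetrazole would not recover them. The treatment can bring these compounds into solution even though they have no trityl to lose.

Use this sequence for each vial.

1. Confirm that the compound's protecting groups withstand brief acid exposure.
2. Off the deck, dissolve the salt in 1.2 mL of dichloromethane. Add 18 µL of water and 1.2 mL of 6% dichloroacetic acid in dichloromethane, then mix for 10 minutes.
3. Add 145 µL of pyridine, about two molecules for each one of acid.
4. Evaporate, then add and evaporate anhydrous acetonitrile three times. Include no extraction or cartridge cleanup. The remaining pyridinium dichloroacetate is the likely activator, and cleanup could remove it or regenerate the triethylammonium salt.
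5. On the deck, dispense 0.25 mL of anhydrous acetonitrile and shake. Pause for inspection, and hold back any vial containing solid. This is the most important checkpoint.
6. Dispense 0.13 mmol of amidite in 0.75 mL of acetonitrile into the same vial, giving 0.1 M H-phosphonate. Shake for 10 minutes at room temperature.
7. While setting up the method, sample for phosphorus NMR. Expect the phosphite triester around 140 ppm and the H-phosphonate around 0–6 ppm.
8. Dispense 0.30 mmol of tert-butyl hydroperoxide and mix for 30 minutes. Continue to your standard quench, detritylation and cyclization.

There is little evidence on how broadly this works, so do not assume that all twelve will behave alike. Any salt that gives a clear 0.1 M solution in dry acetonitrile may manage with an ordinary activator, but run it both ways on a small scale before exempting it. Dichloromethane and pyridine are unproven as co-solvent shortcuts.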